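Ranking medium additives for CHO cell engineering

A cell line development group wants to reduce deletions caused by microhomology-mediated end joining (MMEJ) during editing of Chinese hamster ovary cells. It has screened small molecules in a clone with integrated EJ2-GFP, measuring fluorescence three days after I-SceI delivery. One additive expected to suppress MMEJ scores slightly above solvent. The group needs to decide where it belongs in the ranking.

Each score pools cells that repaired an I-SceI break with cells that became fluorescent for other reasons. Ranking against solvent assumes that the second population stays constant. An additive that enlarges it can look inactive, or even stimulatory, while blocking repair. Correcting for delivery does not separate these populations.

**Diagnose first.** Expose the clone to each additive and to solvent for three days at screening concentration, both with and without I-SceI. The nuclease-free cultures decide what follows. Retain scores where their fluorescence is unaffected. Withdraw scores where the increase is appreciable compared with the signal I-SceI generates. Background subtraction offers only a rough guide because the contributions may not be additive. Little is known about how common this problem is, so check each additive directly.

**Remeasure affected additives.**

1. Cut a non-replicating MMEJ reporter plasmid in vitro. Prefer 6-base microhomologies set 10 bases back from the break, which depend more on polymerase theta than 8-base microhomologies at the ends.
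2. Give parental cells additive or solvent for roughly two hours.
3. Under each treatment, transfect one culture with cut reporter and another with intact reporter, which accounts for altered expression. Include a differently colored transfection marker in both.
4. Collect flow data after 24 hours, and verify that cell cycle profiles match.
5. Multiply positive cell count by mean intensity for each color. Divide the reporter product by the marker product to obtain F.
6. Compare percent repair, 100 × F(cut)/F(intact), between additive and solvent.

**Interpret cautiously.** Polymerase theta inhibition or knockdown should remove most of the MMEJ signal. This verifies the substrate but says nothing about an additive's background. List plasmid scores separately, since they reflect one day's exposure and DNA without native chromatin or replication. Confirm any promising additive by examining deletions at your edited locus.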